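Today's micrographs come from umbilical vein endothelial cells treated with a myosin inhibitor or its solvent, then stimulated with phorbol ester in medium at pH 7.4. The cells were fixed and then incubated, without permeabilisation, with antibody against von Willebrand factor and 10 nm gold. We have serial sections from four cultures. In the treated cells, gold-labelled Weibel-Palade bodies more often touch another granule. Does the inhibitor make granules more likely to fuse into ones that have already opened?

Pictures like these arise because a granule that has opened to the surface admits the label, while a sealed one does not. We follow each labelled granule through the sections and look for clear membrane contact with another.

Now, that count can mislead when the antibody is present while living cells secrete. It traps von Willebrand factor at the exit. Actin disruption alone can leave granules open for minutes without extra cumulative fusion, but add antibody and the frequency climbs steeply, probably because retained cargo stalls clathrin-mediated membrane retrieval.

So when did our cells meet the antibody? They met it after fixation, when secretion was over. It cannot have obstructed anything, and we can make the ordinary comparison.

For each culture, divide the fused granules touching another granule by all fused granules. Subtract the solvent value from the inhibitor value, and report the mean difference with its confidence interval. A consistent rise is the inhibitor's effect. Remember that contact is a proxy for fusion, and that the count leaves the mechanism open.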